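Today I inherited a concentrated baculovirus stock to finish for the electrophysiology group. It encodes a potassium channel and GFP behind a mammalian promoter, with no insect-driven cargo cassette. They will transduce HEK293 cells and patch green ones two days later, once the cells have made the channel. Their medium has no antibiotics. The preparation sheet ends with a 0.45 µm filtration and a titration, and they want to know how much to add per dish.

Is there any reason to depart from the sheet? Filtering after concentration is harmful when the particles must bring in ready-made soluble protein, picked up beneath the envelope in the insect cells. That delivery can collapse while the reporter titre stays nearly intact.

Here, though, the channel and GFP are both made by the recipient cells. All the virus has to supply is DNA, and stocks used that way tolerate filtration. A reporter titre therefore measures the function the group needs, and an early protein-delivery assay would add nothing.

I will filter as written, aliquot into sterile tubes and titre the filtered material. That means spinning serial dilutions onto counted HEK293T cells at 600 × g for 30 minutes and reading GFP by flow cytometry after 24 hours. The titre is 0.1 times the cell count, divided by the stock volume in mL that turns 10% green. The volume per dish is then their cell number times the desired transducing units per cell, divided by that titre.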